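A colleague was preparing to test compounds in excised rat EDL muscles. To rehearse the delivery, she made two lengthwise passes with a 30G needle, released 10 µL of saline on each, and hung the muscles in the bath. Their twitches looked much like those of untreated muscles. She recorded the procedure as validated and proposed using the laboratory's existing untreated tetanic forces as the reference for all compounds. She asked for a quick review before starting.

Most people would start with a twitch check, and a fine needle makes a normal result easy to believe. However, this injury shows mainly at high stimulation frequencies. Her muscles could twitch normally while lacking about 30% of their maximal force. Against the untreated reference, even an inert compound would then appear harmful.

She should repeat the validation at 100–200 Hz with untreated muscles, muscles pierced without fluid, and muscles given saline, all on one schedule. Both pierced groups will probably reach about 0.7 of untreated specific force, since the needle procedure accounts for the loss. Support for that exact ratio is slim, and her own measurement should replace it. Saline values well below the needle-only values would call for a look at the solution and its volume.

Each compound then needs a vehicle comparison with the same number, length and direction of passes. For any later challenge, she should express force relative to each muscle's post-injection baseline and also give the absolute specific force.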